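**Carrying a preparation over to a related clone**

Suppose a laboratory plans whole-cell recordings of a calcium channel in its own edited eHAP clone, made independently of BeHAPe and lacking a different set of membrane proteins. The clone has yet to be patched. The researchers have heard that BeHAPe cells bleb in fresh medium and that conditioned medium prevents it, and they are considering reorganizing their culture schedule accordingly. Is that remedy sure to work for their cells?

No, and their clone may not need it. BeHAPe cells do bleb and become unusable when resuspended in fresh medium, and they do stay smooth in conditioned medium. That is the behaviour of one clone, however, and parental eHAP cells can be patched without the problem. The weakness most plausibly traces to a stray alteration acquired during engineering, which an independent clone need not share.

The laboratory should compare the two media on its own cells before changing the schedule.

1. Grow the clone to confluence in a 100 mm dish in IMDM with 10% fetal calf serum, and continue for a week. Collect the medium, filter it through 0.22 µm pores and refrigerate it at 4 °C.
2. Lift a single culture, for example with Versene, and divide it in two.
3. Wash, resuspend and replate one half in fresh medium and the other in conditioned medium.
4. Disperse both halves identically and gently. Shear is a strong suspect as an additional trigger in BeHAPe cells, and avoiding it costs little. A pass through 10 µm nylon mesh followed by light pipetting is one acceptable method.
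5. After 12–24 hours, have someone unaware of the treatments score blebs, and count gigaohm seals for a similar number of attempts. Keep time in the bath equal, at up to about 30 minutes per dish.

Splitting one culture keeps differences in passage and health from being mistaken for an effect of the medium. Counting seals matters because appearance alone does not show how many recordings a preparation will yield. Even BeHAPe cells remain a low-throughput system after careful preparation.

If both halves bleb heavily, the researchers should try a new stock or another line. If the fresh-medium half is smooth and seals well, they should keep the usual routine. They should reorganize around conditioned medium only if that half clearly does better.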